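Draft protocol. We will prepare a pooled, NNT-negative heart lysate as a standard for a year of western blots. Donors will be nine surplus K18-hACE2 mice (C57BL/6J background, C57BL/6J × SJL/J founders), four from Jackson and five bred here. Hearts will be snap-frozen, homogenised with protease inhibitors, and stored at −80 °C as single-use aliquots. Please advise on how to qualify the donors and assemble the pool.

Comments. Freeze-thaw damage is the usual concern with a long-lived standard, but single-use aliquots dispose of it.

More important is that you will irreversibly mix individuals presumed alike because of their lineage. Animals descended from two strains need not agree at every gene, and a pool is negative only if every contributor is.

The C57BL/6J Nnt deletion is not guaranteed in K18-hACE2, whether bought or backcrossed locally, probably because a founder's intact allele persists. One carrier could put NNT into every aliquot, and you would spend a year treating real signal as background. Qualify each donor by its own genotype:

1. Take an ear punch from all nine mice, including the purchased ones, and freeze the hearts separately.
2. Run PCR that distinguishes both Nnt alleles, with known intact, heterozygous and deleted controls.
3. Repeat any failed or ambiguous reaction, and record genotype separately from source.
4. Set carriers aside as candidate positive controls.
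5. Pool only confirmed deletion homozygotes, which should give no full-length band. If none qualifies, use hearts from inbred C57BL/6J mice.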